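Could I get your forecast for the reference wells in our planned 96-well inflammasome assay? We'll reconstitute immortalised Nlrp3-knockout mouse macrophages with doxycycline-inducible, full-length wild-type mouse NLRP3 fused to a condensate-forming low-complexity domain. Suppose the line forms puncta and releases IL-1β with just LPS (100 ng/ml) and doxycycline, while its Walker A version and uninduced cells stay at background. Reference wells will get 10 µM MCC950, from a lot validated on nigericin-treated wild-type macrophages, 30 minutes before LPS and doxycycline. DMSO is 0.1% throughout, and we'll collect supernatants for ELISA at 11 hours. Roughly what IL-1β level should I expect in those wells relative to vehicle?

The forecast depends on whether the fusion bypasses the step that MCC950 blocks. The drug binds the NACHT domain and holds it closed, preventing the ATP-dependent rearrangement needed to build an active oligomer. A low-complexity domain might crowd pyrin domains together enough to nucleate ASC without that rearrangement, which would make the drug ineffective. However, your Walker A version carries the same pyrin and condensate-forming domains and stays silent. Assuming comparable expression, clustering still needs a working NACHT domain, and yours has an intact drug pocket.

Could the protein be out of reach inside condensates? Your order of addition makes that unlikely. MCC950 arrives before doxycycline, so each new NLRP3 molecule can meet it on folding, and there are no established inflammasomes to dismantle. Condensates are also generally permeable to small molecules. Reaching the protein only helps, though, if the closed state is there to be stabilised. Clustering strong enough to replace the trigger may loosen that state while leaving ATP binding essential, and neither your Walker A control nor your lot validation tests this.

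Reasoning stops at that doubt. The outcome comes from limited experimental findings, in which self-activating condensate fusions tend to be unaffected by 10 µM MCC950, despite a wild-type sequence and pretreatment. They still respond to oridonin and CY-09, consistent with signalling through the NACHT domain.

Your wells are therefore likely to read close to vehicle. I would pilot 0.5–2.5 µM oridonin as the reference instead, with a few MCC950 wells alongside to reveal whether your line is resistant.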